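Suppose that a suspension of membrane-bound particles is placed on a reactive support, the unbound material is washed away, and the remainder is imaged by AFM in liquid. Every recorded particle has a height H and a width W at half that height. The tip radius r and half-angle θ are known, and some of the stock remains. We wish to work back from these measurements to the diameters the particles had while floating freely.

Three processes separate the suspension from the image: capture, deformation and tip broadening. We undo them in reverse order.

First, consider a rounded particle of diameter D, much taller than r, touching the tip's flank. With the apex at half height, the tip axis lies W/2 from the particle's center. Projecting perpendicular to the flank gives approximately (W/2) cos θ + r sin θ = D/2 + r. Hence D = W cos θ − 2r(1 − sin θ).

Second, treat the attached particle as an ellipsoid of volume πD²H/6. Equating this to a sphere of volume πd³/6 gives the suspension diameter d = (D²H)^(1/3).

Third, this describes the stock only if particles keep their volume and are captured representatively. A fragment holding one eighth of the original volume returns half the diameter, and an uncaptured particle returns nothing. No term in the formula undoes either loss, so the surface must prevent them.

EDC/NHS on mixed carboxyl/methyl monolayers sounds gentle, but it can capture fewer vesicles, flatten them more and roughly halve d. Poly-L-lysine/glutaraldehyde is therefore the better starting point. Cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% aqueous glutaraldehyde, then about 15 µL of vesicles in amine-free buffer. Incubate each for 30 minutes and rinse with PBS at pH 7.2. Image about 100 particles under PBS within a day, tapping with a cantilever near 0.1 N/m.

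Finally, test the assumptions, because the evidence is narrow and does not separate substrate, wettability and linker. Plot H/D against d, where a negative slope reveals greater flattening of larger particles. Compare d with electron microscopy of the stock. Sparse coverage with missing large particles suggests rupture or selective capture, while normal heights with excessive widths suggest aggregation. If these checks fail, try another surface and keep the better match. Expect H/D around 0.6–0.7 even then, and report shape as immobilized.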